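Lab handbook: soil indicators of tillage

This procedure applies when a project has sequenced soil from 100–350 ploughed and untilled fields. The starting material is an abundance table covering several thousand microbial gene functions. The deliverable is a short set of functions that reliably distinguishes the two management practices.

1. Average Gini importance across 20 random forests within each of ten training splits. SHAP can match its accuracy yet leave no shared selections.
2. Cut each ranked curve at its knee and keep what all ten share, because indicators must recur.
3. Repeat on each split's survivors, up to five rounds. Consult earlier lists when the top-AUC list is very short, because easy classification hides the loss of informative functions.
4. Compare selection frequencies against SHAP on matching splits, because labs disagree about which is steadier.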